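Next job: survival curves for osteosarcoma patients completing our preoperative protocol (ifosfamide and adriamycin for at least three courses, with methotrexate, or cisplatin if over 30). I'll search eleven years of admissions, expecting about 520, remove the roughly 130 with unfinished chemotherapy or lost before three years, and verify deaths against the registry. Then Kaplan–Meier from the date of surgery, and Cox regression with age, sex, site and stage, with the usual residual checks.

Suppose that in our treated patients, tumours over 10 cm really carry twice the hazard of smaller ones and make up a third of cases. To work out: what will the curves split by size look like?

Removing 130 of 520 patients leaves about 390, with roughly 260 smaller and 130 larger tumours if the stated proportion holds. The first concern is whether exclusion changes the mix of age, sex or site. It may, since older patients, for example, can tolerate chemotherapy less well. However, the question concerns patients who completed treatment, and the twofold hazard is stipulated for them. A different case mix would mainly shift both curves. Erasing their separation would require strong selection on size and outcome together, which nothing here suggests. Starting the clock at surgery also avoids counting preoperative treatment as guaranteed survival time.

The second concern is removing patients lost before three years. Provided early deaths are retained, this discards some event-free follow-up and makes both curves slightly pessimistic. Losing a tenth of survivors would turn 70% survival into about 68%, with little effect on the contrast. Censoring these patients at last contact, or using their registry status, is preferable. Death before three years must not be counted as loss to follow-up.

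With a constant hazard ratio of two, survival with larger tumours equals the square of survival with smaller ones. As a rough illustration, if the smaller-tumour group has 92%, 78% and 70% survival at one, three and five years, the larger-tumour group will have about 85%, 61% and 49%. That gives around 145 deaths with full five-year follow-up, ample to detect the difference.

Both curves will therefore start at 100%, and the curve for tumours over 10 cm will fall faster and stay lower, with a gap of roughly 20 percentage points by five years. Both should flatten as deaths become less frequent. Adding size to the Cox model should give an unadjusted hazard ratio near two, with a rough 95% interval of 1.4 to 2.8, although adjustment for stage may reduce it.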